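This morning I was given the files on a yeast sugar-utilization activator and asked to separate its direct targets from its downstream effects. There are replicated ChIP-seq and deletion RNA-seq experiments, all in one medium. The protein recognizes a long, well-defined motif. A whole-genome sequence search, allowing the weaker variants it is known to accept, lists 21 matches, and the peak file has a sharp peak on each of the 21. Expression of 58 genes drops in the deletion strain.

Before I intersect the lists, I should consider whether a missing peak could mislead me. That happens when ChIP fails to register an occupied site, as it can near transcription starts for one yeast factor or in closed chromatin for some mammalian ones. The sign would be a responsive gene with a promoter motif and no peak, which I would have to keep as a candidate.

Here that group is empty. The search covered the whole genome, independently of the peaks, so it included the stretches just downstream of start sites. It allowed weak variants too, and all 21 matches have peaks. There is no recognizable site left for ChIP to have missed, so the ordinary overlap is the right analysis.

1. I will assign the 21 sites to promoters using annotated start sites. Where a site lies between divergent genes, I will record both, since either or both could respond.
2. I will join those assignments to the 58 downregulated genes. Any gene with a promoter peak over a motif will be called likely direct, because binding and dependence agree.
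3. I will give no weight to broad signal across gene bodies without a motif. Heavily transcribed genes often show that kind of enrichment regardless of the protein being pulled down.
4. I will call the rest of the 58 likely indirect, since their promoters have neither a recognition site nor a peak on one.
5. I will list bound genes whose expression does not change separately. They are occupied, but I have no evidence that they need the activator in this medium.
6. I will record the motif threshold, promoter boundaries and expression cutoff, and note that every match was covered by a peak.

This job calls for no additional binding experiment. I can finish the table from the files I have and send it this afternoon.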